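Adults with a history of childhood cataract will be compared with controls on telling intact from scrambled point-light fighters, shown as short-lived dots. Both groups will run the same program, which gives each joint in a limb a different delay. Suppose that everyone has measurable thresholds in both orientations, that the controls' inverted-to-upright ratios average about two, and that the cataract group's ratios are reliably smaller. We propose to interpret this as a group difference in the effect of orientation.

That interpretation is sound. A small or missing inversion cost can mislead when these displays are scrambled by shifting whole limbs in time, because that gives about equal thresholds either way up even in observers who otherwise show a cost. Here, joints are desynchronized within limbs for both groups, the controls show that the task produces the cost, and all thresholds are measurable. We will therefore compare the individual ratios as planned and report a reliably smaller ratio as a weaker effect of orientation in the cataract group.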